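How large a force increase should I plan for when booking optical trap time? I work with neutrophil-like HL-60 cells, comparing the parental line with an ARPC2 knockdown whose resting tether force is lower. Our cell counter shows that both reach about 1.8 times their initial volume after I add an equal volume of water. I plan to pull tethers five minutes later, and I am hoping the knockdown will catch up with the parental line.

Neutrophils keep roughly a second surface's worth of membrane in reserve, and their folds can apparently open with no sustained rise in tension. Your area ratio is 1.8^(2/3), or about 1.5, which fits within that supply. Plan for an after-to-before force ratio near 1.0 in both lines. Starting lower gives the knockdown no particular reason to catch up.

Book enough time to make a flat result informative. Choose the smallest rise you care about, then use pilot variability to work out how many pairs would let the confidence interval exclude it. At fixed bending rigidity, 10% more force means 21% more apparent tension.

Measure each cell before and after dilution, include an isotonic sham, and confirm that you can detect Arp2/3 inhibition in parental cells. Recheck volume on plated cells at five minutes, since your counter measures suspensions.

Experience varies between labs, so test this prediction in the pilot. If force stays level, try stronger dilutions while checking integrity, and do not treat any rescued behavior as evidence of increased tension.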